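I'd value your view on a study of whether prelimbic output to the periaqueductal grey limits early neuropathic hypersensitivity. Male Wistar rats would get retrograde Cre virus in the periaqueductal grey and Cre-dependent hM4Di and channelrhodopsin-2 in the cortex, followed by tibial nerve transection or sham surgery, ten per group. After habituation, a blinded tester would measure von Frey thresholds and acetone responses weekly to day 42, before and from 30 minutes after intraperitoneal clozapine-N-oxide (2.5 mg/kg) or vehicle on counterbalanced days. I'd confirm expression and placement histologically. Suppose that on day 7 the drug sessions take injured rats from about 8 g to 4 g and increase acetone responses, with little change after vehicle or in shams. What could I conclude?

Let's start with what each comparison buys us. Vehicle sessions account for injection, handling and repeat testing, while shams show that the drug doesn't make every rat hypersensitive. We are left with an effect that needs both drug and injury.

Could it bypass hM4Di? Rats convert some clozapine-N-oxide to clozapine, which binds their own monoamine receptors. To explain our result, that exposure would have to halve thresholds and increase cold responses in injured rats while sparing shams. At 2.5 mg/kg we expect low clozapine levels, and its more likely effects, sedation or reduced responsiveness, would push withdrawal the other way. An injury-specific sensitising action isn't strictly excluded, but it is a much less likely explanation. Giving the drug to injured rats without hM4Di would test it directly.

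Next, let's draw the neuron we are inhibiting. Retrograde Cre selects it because it projects to the periaqueductal grey, but systemic drug acts on the whole cell, including branches to other targets. That leaves the identity of the cells intact, although it limits what we can say about which terminals matter. The periaqueductal grey is the natural candidate given its role in descending pain control, and local drug infusion there would test that narrower claim. The channelrhodopsin should be essentially idle without light.

So, with expression and placement confirmed, we can reasonably conclude that prelimbic neurons projecting to the periaqueductal grey restrain mechanical and cold hypersensitivity in male rats seven days after injury. Inhibiting them releases that brake, taking thresholds from about 8 g to 4 g. Whether the restraint is confined to the early phase depends on the later sessions, where we need pre-drug thresholds high enough to reveal a further fall.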